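Dear student,

Living material remembers how it was fed, and a uniform assay does not make it forget. A cancer line that normally forms colonies in soft agar can nearly stop doing so after several days in reduced serum, even though the agar contains a full supply. The cause is unknown.

Likewise, cultured visceral fat from fed rats, collected at midday, lowers a particular mRNA when given angiotensin II. Fat from fasted donors seems deaf to the hormone, probably for want of a signalling protein. Both results are shaped before the assay begins, which brings me to your project.

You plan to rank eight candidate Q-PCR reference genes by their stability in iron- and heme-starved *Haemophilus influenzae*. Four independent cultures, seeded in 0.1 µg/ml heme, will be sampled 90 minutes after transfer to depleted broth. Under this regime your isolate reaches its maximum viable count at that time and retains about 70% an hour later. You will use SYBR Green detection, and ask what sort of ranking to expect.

Your cells undergo a scarcity before the one you mean to study, and whatever that does to them will travel into the measurement. The seed stands where the low-serum days and the donor's fast stood. Those cases lose a response, whereas this organism is known to lose reproducibility. Your ranking may therefore reflect chance differences among failing cultures, and you could reject a perfectly good reference gene.

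Sampling at the maximum does not rescue it. RNA from sensitive strains can already be too inconsistent for Q-PCR there, probably because heme reserves are spent before cells begin dying. Take the later loss as a warning about your 90-minute samples. Raise seed heme to about 2 µg/ml for the two-hour preculture, wash, and count every half hour to 150 minutes. Confirm sustained viability, agreement in RNA yields and severalfold *hitA* induction before you rank anything.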